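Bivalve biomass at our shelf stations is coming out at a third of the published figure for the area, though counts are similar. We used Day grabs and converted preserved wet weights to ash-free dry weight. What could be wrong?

With similar counts, my best bet is that you are missing the few large animals that carry most of the biomass, but check the arithmetic too.

1. A Day grab often penetrates less than 10 cm in firm sand, missing deep burrowers, and a few replicates easily miss sparse Arctica. Check logged sample volumes and look for severed siphons. Add weights and replicates next time, or use a box corer or dredge.

2. The conversion may not match. Ash-free dry weight is roughly 5 to 6% of wet weight with shells on, but nearer 15 to 20% of wet flesh. Applying the first factor to shucked animals would give almost exactly your shortfall.

3. Preservation reduces weight, especially in ethanol, though rarely enough to explain this alone. Correct for it if the published weights were fresh.

4. The difference may be real, reflecting season or the loss of an old cohort.

The quickest test is to compare wet weights and size distributions with the published study, species by species. Matching wet weights implicate the conversion, missing large shells suggest gear or population change, and lighter animals at the same length suggest condition or preservation.

If it remains unclear, dry about 30 individuals per dominant species at 60°C to constant weight, then ash at 500°C for four hours to get your own factors.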